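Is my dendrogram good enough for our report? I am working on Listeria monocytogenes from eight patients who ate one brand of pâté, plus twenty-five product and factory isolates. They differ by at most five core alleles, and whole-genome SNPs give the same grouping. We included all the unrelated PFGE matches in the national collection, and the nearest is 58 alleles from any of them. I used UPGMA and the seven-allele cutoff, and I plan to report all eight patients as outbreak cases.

Yes, report all eight with the tree you have.

Cutoffs and UPGMA cause trouble when an unrelated isolate is about as close to outbreak members as they are to one another. That can happen when a lineage has reached several independent producers. The outsider slips under the threshold, and UPGMA, assuming equal rates of change, may join it ahead of a more divergent true member. You would then need a rooted neighbor-joining tree to judge membership by clade.

Your nearest unrelated isolate is 58 alleles away, more than ten times the widest difference inside the group. With that gap, no outsider is competing with a true member for a place in the cluster, and changing algorithms is very unlikely to change your case list. You also already have whole-genome confirmation from the SNPs.

In the report, give the maximum distance within the cluster and the minimum distance to an unrelated isolate. State how you called alleles and handled missing loci, and present the SNP agreement alongside the food histories and traceback.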